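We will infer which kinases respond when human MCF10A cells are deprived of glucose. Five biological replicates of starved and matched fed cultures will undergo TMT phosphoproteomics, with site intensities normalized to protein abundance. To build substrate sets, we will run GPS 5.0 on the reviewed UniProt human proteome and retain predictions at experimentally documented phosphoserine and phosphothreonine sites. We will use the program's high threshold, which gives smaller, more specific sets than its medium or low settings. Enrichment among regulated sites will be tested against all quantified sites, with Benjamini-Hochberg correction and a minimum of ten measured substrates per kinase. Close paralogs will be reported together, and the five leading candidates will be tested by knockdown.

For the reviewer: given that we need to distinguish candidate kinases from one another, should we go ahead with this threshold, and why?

For serine and threonine kinases, the high, medium and low settings in GPS correspond to nominal false positive rates of about 2, 6 and 10 percent. If the experiment quantifies around 10,000 documented sites, each kinase could collect on the order of 200 chance assignments at the high setting, against 600 or 1,000 at the others. A kinase probably has tens to a few hundred real substrates among those sites. Relaxing the threshold would therefore be expected to add many more false members than true ones. The additions would also tend to be weak motif matches shared among kinases, making the candidates harder to tell apart.

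The strongest objection to a strict threshold is that it could leave relevant kinases with fewer than ten measured substrates. At ordinary TMT depth, that seems unlikely. Even with only 3,000 usable sites after protein normalization, a 2 percent call rate gives about 60 per kinase. Some real substrates will be missed, but an enrichment test needs only a reasonable share of them.

Overlap between sets will not disappear entirely. AMPK, an obvious candidate under glucose deprivation, shares sequence preferences with its relatives, and CDKs and MAP kinases both favour a proline after the phosphorylated residue. No cutoff can separate kinases that recognize essentially the same sequence. The authors allow for this by reporting close paralogs together and by testing the leading candidates with knockdown, which supplies evidence independent of the motif.

I also considered whether documented, readily detected sites could make common motifs look enriched. Using quantified sites as the background largely removes that concern, since regulated and background sites have passed through the same measurement. Normalizing to protein abundance likewise deals with changes in protein level during starvation, which could otherwise pass for changes in phosphorylation.

I am fairly confident that the high threshold is the best of the three for distinguishing candidates, because it should reduce spurious overlap while leaving ample sites to test. The authors should go ahead as proposed.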